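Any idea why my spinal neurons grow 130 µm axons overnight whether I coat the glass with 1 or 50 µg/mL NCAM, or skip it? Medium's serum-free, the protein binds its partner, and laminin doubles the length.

My best bet is that background growth is hiding any NCAM effect. Even overnight without serum, glass supports axons with or without polylysine, apparently through proteins the cells shed. Strong promoters like laminin still show, but a flat result doesn't mean NCAM is inactive. This may not hold in every culture, so check by passivating the glass with PEG-silane. PEG alone should stay cell-free throughout, and growth on NCAM tethered to that surface shows it suffices, even if axons get no longer.

Adsorbed NCAM can also wash off, unfold or lie with its binding site hidden. Immunostain coverslips coated with 0, 1 and 50 µg/mL after a night in medium, without cells. Little signal means poor retention. If your partner protein is tagged, test its binding on the coated surface too.

For a dose series, tether NCAM by a membrane-proximal His tag to nickel-NTA on gold nanodots spaced about 30 to 140 nm apart, with PEG between. Score attachment and length separately. More simply, for an Fc fusion, coat with anti-Fc at 10 to 20 µg/mL, block with BSA, then add NCAM at 1 to 10 µg/mL. For untagged protein, try a thin nitrocellulose film. Trust either only if its control (Fc alone or no NCAM) stays cell-free. Keep coatings wet throughout.

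If accessible NCAM still does nothing, the neurons may not respond at this age, so stain them for NCAM and run early postnatal cerebellar neurons as a positive control. The fallback is growing them on NCAM-expressing versus parental fibroblast monolayers, since membrane-bound NCAM often works better. Expect a smaller effect than laminin's, and measure about 100 neurons per condition across three preparations.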